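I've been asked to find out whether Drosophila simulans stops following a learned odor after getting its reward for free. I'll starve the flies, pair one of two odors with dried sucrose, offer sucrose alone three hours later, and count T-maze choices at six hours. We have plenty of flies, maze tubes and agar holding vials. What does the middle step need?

Normally I'd reload the sugar-lined training tube, but that risks a misleading negative. In hungry Canton-S D. melanogaster, sucrose in maze tubes leaves learned approach intact, while sucrose in an odor-free agar housing vial cuts it, sometimes completely. If simulans shares that dependence, tubes alone would make its memory look resistant.

So I'll compare settings first. Tubes and 1% agar vials each get dried-sucrose paper or plain paper for five minutes, followed by sugar-free housing. I'll add no odor, since a novel one blocks the loss in Canton-S. My score is rewarded-odor choices minus other choices, over the total, averaged across two oppositely trained groups. I want ten replicates per condition, with controls that clearly remember.

My supervisor will ask, "Can you count on vials in this species? What if nothing drops?"

I can't count on them, and they're only my first candidate. If nothing drops, I'll check hunger, feeding and stray smells before reporting no weakening in these settings. If sugar does lower the score, I'll adopt a container in which it does.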